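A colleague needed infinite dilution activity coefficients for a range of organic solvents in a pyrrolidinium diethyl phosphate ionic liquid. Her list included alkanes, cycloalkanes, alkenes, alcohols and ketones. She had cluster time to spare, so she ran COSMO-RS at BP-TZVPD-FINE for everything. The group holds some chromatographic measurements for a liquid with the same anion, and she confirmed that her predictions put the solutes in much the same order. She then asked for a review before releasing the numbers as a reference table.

The detail that stands out is that absolute values for hydrocarbons in a diethyl phosphate liquid came from FINE. In these liquids, expect FINE to put γ∞ about tenfold too high for alkanes and about fivefold too high for cycloalkanes and alkenes. The cheapest level, BP-SVP-AM1, tends to come closest for hydrocarbons, although it runs low, and BP-TZVP runs lower still. FINE is the best choice for alcohols, ketones and ethers. More expensive quantum chemistry shifts the bias without reliably shrinking it, probably because the interaction model limits accuracy. Her ranking check cannot reveal this, since all three levels order diverse solutes well.

She should revise the table as follows.

1. Recalculate the hydrocarbons at BP-SVP-AM1, keeping FINE provisionally for the alcohols and ketones.
2. Prepare both solutes and ions to match each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
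3. If the ions are separate components, halve γ∞ to reach the experimental ion-pair basis, unless the software has done so.
4. Run all three levels for the liquid the group measured. Calculate d = ln(predicted/measured) for each point. Within each solute family, report mean(d) as the bias and select the level with the smallest √mean(d²). Percentage errors alone would favor low predictions, which can never miss by more than 100%.
5. Compare slopes of ln γ∞ against 1/T separately, because even their sign can be wrong.
6. Enter measured values wherever they exist, and tell users to test their designs against a remaining error of about twofold.

The evidence for this ordering covers only pyrrolidinium and morpholinium diethyl phosphates, and results from other labs are mixed. The comparison in step 4 should therefore decide her final choice, and she should repeat it for any other anion or parametrization release.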